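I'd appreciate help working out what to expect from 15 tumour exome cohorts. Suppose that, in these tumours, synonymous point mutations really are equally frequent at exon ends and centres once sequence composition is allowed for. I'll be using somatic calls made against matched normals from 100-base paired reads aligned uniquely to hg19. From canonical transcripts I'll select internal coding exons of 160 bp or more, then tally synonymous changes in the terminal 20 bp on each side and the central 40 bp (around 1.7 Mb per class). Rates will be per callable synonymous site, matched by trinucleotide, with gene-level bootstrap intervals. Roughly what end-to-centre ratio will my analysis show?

I'll follow a mutation at an exon end from DNA to tally, looking for places where it gets lost more often than a central one.

First its fragment must be captured. Depth tends to fall towards exon edges, which would create a false deficit if I divided by all annotated bases. Here, though, the denominator is callable sites, so a position too poorly covered in tumour or normal leaves both numerator and denominator. Some faint subclonal variants will still be missed at sites just above the threshold, but with a sensible depth requirement I'd put that residual at roughly a few percent.

Next its read must align uniquely. Could end reads fail more often? A 100-base read covering the terminal 20 bp contains exon and usually some adjacent intron. That nearby intron is generally unique, and often distinguishes a gene from its paralogues or processed pseudogenes better than the coding sequence does. A 10% depletion would require about a tenth of end mutations to be lost preferentially at sites still deemed callable, which is implausible for single mismatches in reads this long.

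Finally the call must be labelled synonymous. Some annotators relabel silent changes in the outermost bases as splice variants, which could drop them from the tally. Classifying both mutations and possible sites by their codon effect in the canonical transcript, as the per-site calculation implies, keeps them in. Trinucleotide matching then handles differences in CpG content and splice motifs.

I expect an end-to-centre ratio close to 1.0, perhaps a few percent below, with a bootstrap interval that will probably include 1.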